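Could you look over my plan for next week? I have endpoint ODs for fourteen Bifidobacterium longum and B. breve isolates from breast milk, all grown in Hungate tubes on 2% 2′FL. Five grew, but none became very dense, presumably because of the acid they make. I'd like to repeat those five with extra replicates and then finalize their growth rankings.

Vary the 2′FL concentration before ranking anything. Yield can fall as sugar rises, so 2% may hide nearly half of an isolate's best growth, which extra replicates cannot reveal. Use your tubes for 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, plus lactose and no-sugar controls. Match inoculum and medium strength, and follow biological triplicates for about 72 hours. Rank by peak blank-corrected final OD, confirmed independently, and state its concentration. A simple acid ceiling predicts flattening without a fall. Evidence for such declines is slim, so see whether your isolates show one.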